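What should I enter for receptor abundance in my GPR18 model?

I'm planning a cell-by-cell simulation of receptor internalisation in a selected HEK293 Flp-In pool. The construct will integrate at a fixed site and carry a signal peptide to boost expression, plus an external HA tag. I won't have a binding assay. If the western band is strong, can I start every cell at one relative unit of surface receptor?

You would be simulating internalisation in cells with little to internalise, while undersupplying the brightest ones. Even with a signal peptide, GPR18 in HEK293 Flp-In pools varies widely, and some cells have none detectable.

Your own negative fraction needs measuring. Stain chilled live cells for HA and run flow cytometry, setting the threshold with untransfected parental cells. Improve detection if everything looks blank. A single tight positive peak supports your plan. With a broad spread or negatives, try this first: subtract background, clip at zero, divide by the mean, and sample your starting levels from the result.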